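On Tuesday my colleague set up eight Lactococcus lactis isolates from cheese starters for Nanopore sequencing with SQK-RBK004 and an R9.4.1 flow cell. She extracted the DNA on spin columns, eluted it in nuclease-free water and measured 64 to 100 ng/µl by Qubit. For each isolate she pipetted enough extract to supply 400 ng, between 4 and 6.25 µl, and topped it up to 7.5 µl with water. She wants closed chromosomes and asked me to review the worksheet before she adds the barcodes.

The worksheet is right. Volumes this large would be a concern with DNA in Qiagen EZ1 elution buffer, which reportedly inhibits rapid library preparation above 2 µl per reaction. In that case, she would stop at 2 µl and accept less DNA. Her extracts are in water, however, so they can fill the whole 7.5 µl if needed. Dividing 400 ng by each concentration gives the correct volume, and every one fits. She should add the barcodes and continue with the standard protocol.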